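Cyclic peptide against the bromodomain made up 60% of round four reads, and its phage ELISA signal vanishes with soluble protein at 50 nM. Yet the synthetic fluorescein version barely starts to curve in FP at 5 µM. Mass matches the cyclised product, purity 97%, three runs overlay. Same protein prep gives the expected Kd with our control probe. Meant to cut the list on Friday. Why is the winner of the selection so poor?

My best bet is that the fluorescein version misreports a good binder. Competition at 50 nM argues for tight binding in solution, so the dye may block a contact or disturb the ring. This can happen even at the end that joined the phage, since a dye differs chemically from a protein fusion.

Titrate unlabelled cyclic peptide against your control probe in FP, or use SPR if they may bind different sites. If you only have the labelled material before Friday, use it as a competitor in the phage ELISA. Strong inhibition there means it binds, but the dye moves too freely to report it. If only unlabelled peptide competes, move the dye to the other end, with a short spacer, and check that its Kd is within a few-fold of the unlabelled value.

If neither competes, compare the synthesis with the displayed construct, restoring flanking residues and matching the terminal charges and cyclisation, since mass won't distinguish ring isomers. Keep it on Friday's list, and drop it only if the correctly made unlabelled peptide also proves weak.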